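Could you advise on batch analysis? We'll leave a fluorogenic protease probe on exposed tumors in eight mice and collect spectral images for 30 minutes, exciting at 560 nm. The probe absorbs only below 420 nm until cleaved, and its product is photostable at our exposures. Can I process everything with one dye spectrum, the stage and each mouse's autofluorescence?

Bleaching would be the usual concern, but your product tolerates the illumination. Leaving unused reagent on the specimen raises another possibility, that its light will be booked as product. For that to happen, it has to emit under your lamp. Quenched Cy5 probes do, which makes normal tissue seem active. Their intact form can have a distinct spectrum, measured on freshly treated skin and fitted separately from that of activated probe on tumor.

Your uncleaved probe cannot absorb at 560 nm, so it cannot fluoresce there, however much of it pools or drains. There is no second probe spectrum to fit. Run all eight mice with the library you describe, sum the dye component over each treated region, subtract its pre-probe value and divide by area.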